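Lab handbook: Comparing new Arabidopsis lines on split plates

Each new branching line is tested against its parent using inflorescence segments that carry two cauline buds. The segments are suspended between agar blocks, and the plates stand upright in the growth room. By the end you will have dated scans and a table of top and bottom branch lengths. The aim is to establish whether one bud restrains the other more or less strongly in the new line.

An evenly matched pair of branches can arise in two ways. Both buds may elongate together, or one may dominate until it arrests, after which the other makes up the distance. The second route is common enough in some lines to disguise strong competition.

1. Record both lengths daily, usually for 10–12 days or about 19 for slow lines. Do this for fast lines too, because catch-up can occur within ten days.
2. Retain explants with a bud exceeding about 2.5 mm/day, and report their percentage. Two dormant buds say nothing about competition. Confirm that this cutoff separates slow from rapid growth in your curves.
3. Draw each explant's daily path on a top-versus-bottom length plot. This is the decisive step, because it preserves growth order. A diagonal means concurrent growth, an axis means dominance, and an elbow from axis toward diagonal means successive growth.
4. Tally those shapes by line, because averages conceal them.
5. Compute the relative growth index (longer length / total length). Read low final values as weak competition only where growth was concurrent.
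6. Include one-node segments to learn whether arrest or delay also happens without a rival.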